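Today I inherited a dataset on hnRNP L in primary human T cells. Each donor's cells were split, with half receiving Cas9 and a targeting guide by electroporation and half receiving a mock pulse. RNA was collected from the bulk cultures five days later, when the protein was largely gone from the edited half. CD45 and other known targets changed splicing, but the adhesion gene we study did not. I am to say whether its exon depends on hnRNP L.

I would distrust this null if the controls were selected clones, since those can end up with far less protein than the cells they came from, leaving little to lose. These controls are the donors' own bulk cells, never exposed to Cas9, selected or cloned, so that concern does not apply. The loss was also acute, and known targets responded.

I will calculate included/(included + skipped), compare the halves within each donor, and report the interval. If it is tight around zero, I will conclude that hnRNP L has little influence here.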